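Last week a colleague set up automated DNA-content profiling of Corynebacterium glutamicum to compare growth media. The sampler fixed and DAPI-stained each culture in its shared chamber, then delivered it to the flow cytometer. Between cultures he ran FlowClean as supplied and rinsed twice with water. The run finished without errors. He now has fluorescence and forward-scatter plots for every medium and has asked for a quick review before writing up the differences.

I would repeat the run with 1% FlowClean before attributing anything to the media. With only two rinses, the supplied strength can distort these profiles, as can 10%. The likely cause is residual enzyme and detergent reaching the following culture. The strong wash gives no assurance of clean tubing either, since it dislodges cells little better than water.

He should make up 2.5 mL cleaner with 247.5 mL ultrapure water, pass it over every sample-contacting surface through to the cytometer after each measurement, and finish with two ultrapure rinses.

Little is known about which species are susceptible, so he should profile one culture using his original wash, the diluted wash, water alone and manual preparation. An acceptable wash matches the last two within replicate variation.

He also needs about ten culture and water-blank pairs, all fully processed. Carryover in percent is 100 × cells per mL in the blank / cells per mL in the preceding culture. His interpretation should allow for roughly 1–4% even after the change, because 0.1% is not a realistic goal.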